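Placed on a turning rod, a rat recovering from spinal injury may let go without trying. The stopwatch records zero, just as for an animal too weak to stand. Because the test needs cooperation as well as strength, it underrates recovery.

Motor proteins spaced every 80 Å along a microtubule give a diffraction signal often used to estimate their coverage. Motors that bind but wobble give little signal and seem to be missing. Both measurements carry a hidden condition, and failing it resembles absence.

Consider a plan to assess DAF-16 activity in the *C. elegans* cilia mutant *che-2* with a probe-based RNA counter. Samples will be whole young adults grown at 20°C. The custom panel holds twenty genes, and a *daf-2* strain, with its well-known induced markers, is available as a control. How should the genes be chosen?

Any short panel carries a hidden condition too: the regulator must move the genes selected. Borrowing the control's induced markers would make their induction the equivalent of cooperation or order, and active DAF-16 might be scored as absent.

This happens in another cilia mutant, *daf-10*, whose longevity largely requires DAF-16. For unknown reasons, its young adults leave *sod-3* and *mtl-1* uninduced and mainly lower repressed targets. Suspect the same of *che-2*, but profile it genome-wide in triplicate before ordering probes. Compare raised and lowered genes separately with several DAF-16 target lists, and fill the panel from both classes, reserving three places for reference genes. Keep candidates with multiple regulators, such as *dod-24*, and test the mutation's effect in *daf-16* and *daf-12* null backgrounds, accepting as DAF-16-dependent only changes significantly blunted without *daf-16*.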